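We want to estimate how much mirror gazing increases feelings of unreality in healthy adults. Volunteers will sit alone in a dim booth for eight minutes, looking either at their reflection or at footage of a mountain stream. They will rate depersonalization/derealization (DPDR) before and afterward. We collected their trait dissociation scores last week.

Let B be the DPDR change from sitting in the booth, M the mirror's addition, and V the footage's addition. The group difference is (B + M) − (B + V) = M − V.

This equals M only if V is zero. But passive, solitary viewing in dim light raises DPDR in average and high dissociators, so you underestimate M.

Have controls read a factual article instead, matching booth, lighting, and duration. Reading appears to add little DPDR, though it can raise absorption. Evidence is limited, so check readers' own change at low, average, and high trait levels.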